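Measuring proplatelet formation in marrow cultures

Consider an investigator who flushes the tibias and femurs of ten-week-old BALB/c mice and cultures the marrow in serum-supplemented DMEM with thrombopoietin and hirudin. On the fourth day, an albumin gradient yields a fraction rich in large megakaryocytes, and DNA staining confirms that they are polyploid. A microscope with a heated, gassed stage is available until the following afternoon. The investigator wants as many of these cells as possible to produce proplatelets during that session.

Growth and proplatelet formation call for different media. A megakaryocyte enlarges by passing repeatedly through endomitosis, but it rarely forms proplatelets outside G1. Carrying the growth medium into the assay therefore tends to depress the yield. The decisive step is to remove serum as soon as enrichment is complete, which appears to detain mature cells in G1.

First, allow three to four days of maturation in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Arrest during this period could leave the cells with low ploidy. Second, separate them on the albumin gradient and give them a gentle wash free of serum. Third, transfer them at once to warmed, serum-free DMEM. Hirudin, normally needed by marrow cells in serum, may now be omitted. Thrombopoietin has no settled role in this phase and should be equal across conditions. Fourth, record images hourly for 24 hours and calculate:

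Proplatelet formation (%) = 100 × proplatelet-bearing megakaryocytes / total megakaryocytes.

Support for the procedure derives from one laboratory, and findings elsewhere are inconsistent. Each investigator should establish the gain locally by assaying at least three independent preparations with and without serum. Viability and absolute counts must accompany the percentages, because selective loss of round cells shrinks the denominator. True proplatelets are beaded and stain strongly for tubulin.

Parallel samples should show intensified cyclin D1 staining after three hours and more frequent clustering of pericentrin-labeled centrosomes after four. Clustering is a marker whose causal role is unproven. Ki67 positivity may increase and does not signal failure.

Where serum is indispensable, 50 nM palbociclib, a CDK4/6 inhibitor, can be tested against vehicle. Combining it with starvation has no established advantage. Work on morphology, cell cycle control or stimulants should retain a serum condition, since starvation alters tips and cycling and may conceal stimulation.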